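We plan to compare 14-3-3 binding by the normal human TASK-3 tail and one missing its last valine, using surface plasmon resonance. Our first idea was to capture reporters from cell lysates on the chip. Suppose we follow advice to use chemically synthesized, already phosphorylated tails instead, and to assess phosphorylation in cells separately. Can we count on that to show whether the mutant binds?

Yes, provided you include several isoforms. The reason follows from what produces the response.

Unphosphorylated TASK tails bind no isoform detectably. For a phosphorylated fraction f and a 14-3-3 concentration C, simple binding therefore gives an equilibrium response R = Rmax × f × C/(Kd + C), where Rmax is the capacity of fully phosphorylated tails. A small response can mean a small f or a large Kd. The valine deletion leaves much of the cellular reporter unphosphorylated, so lysate material would exaggerate its loss of binding.

Synthesis sets f to one, leaving Kd to be fitted. Phosphopeptides reveal that this mutant, despite losing most surface expression, binds most isoforms at low micromolar concentrations, only severalfold to roughly twentyfold more weakly than the parent. Sigma binding becomes unmeasurable, so sigma alone would mislead you.

Immobilize both phosphopeptides at matched low density, with unphosphorylated peptide as the reference. Titrate each isoform toward saturation and fit Kd. Then estimate cellular f on a Phostag gel, with and without phosphatase, and report the two quantities separately.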